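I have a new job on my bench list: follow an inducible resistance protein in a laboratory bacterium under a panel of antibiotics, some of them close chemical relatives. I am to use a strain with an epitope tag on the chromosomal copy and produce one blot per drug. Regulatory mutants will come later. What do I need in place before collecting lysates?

My blots will describe the tagged strain, and people will read them as describing its parent. I need to know how far that is justified.

It is tempting to check one antibiotic per class. But Bacillus subtilis VmlR with a C-terminal His6 tag gives full tiamulin resistance and about eightfold less retapamulin resistance, and those are both pleuromutilins. I can't borrow those numbers for my system, but a few dilution plates will show whether I have a similar problem.

First, then, I need the untagged parent and a knockout. I'll run both beside the tagged strain on every drug in the panel, in replicated twofold series reaching from below the knockout's minimum inhibitory concentration (MIC) to above the parent's. Parent MIC over tagged MIC tells me what tagging took away. Tagged MIC over knockout MIC tells me what is left.

What if I land in the middle? I needn't discard the strain, since a partly impaired protein can still be strongly induced. I can't simply trust it either. Inactive VmlR reaches higher levels than active VmlR at a low lincomycin dose, so a handsome band is no assurance of normal behaviour. For those drugs, I'll compare transcript induction in the tagged strain and parent at a few subinhibitory doses.

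If the responses line up, I'll try working with what I have. That means a dose series for each drug in the tagged strain itself, with growth readings and a blot at 30 minutes as a starting point. I want good induction with nearly normal growth. The later mutants must be compared with this strain too, or I'll blame them for the tag's losses.

If resistance is close to the knockout's, the transcripts diverge, or we turn out to need native activity that the construct lacks, I'll attempt a different tag and put it through the same checks. The lysates can wait until the three-strain MIC plates are read.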